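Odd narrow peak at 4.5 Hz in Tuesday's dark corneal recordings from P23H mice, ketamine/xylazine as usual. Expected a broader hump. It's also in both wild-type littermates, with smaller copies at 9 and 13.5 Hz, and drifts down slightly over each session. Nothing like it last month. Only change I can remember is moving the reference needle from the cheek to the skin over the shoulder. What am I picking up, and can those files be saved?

You're almost certainly picking up the heartbeat. A rate of 4.5 Hz is 270 beats per minute, which is typical under ketamine/xylazine, and a sharp repeating waveform produces harmonics at 9 and 13.5 Hz. The shoulder reference puts much more ECG between your electrodes, and the drift fits the heart slowing as the mouse cools or anaesthesia deepens.

To confirm it, open Tuesday's least filtered traces and look for small spikes about 220 ms apart. On the next mouse, record a separate ECG and move the reference from shoulder to cheek mid-session, which should shrink the peak. Breathing is the runner-up, since it can tug a shoulder needle, but it's usually slower and you can check by counting chest movements. If the peak survives at the cheek, reseat the corneal electrode and try a mouth reference.

The files are probably usable if you saved continuous waveforms. Working on copies, band-pass at roughly 20 to 100 Hz to find the beats, average the original signal around them, and subtract that template at each beat. Rebuild the template every 30 to 60 seconds to follow changes in shape. Try it on the wild types first, where all three peaks should disappear, then add a synthetic broad rhythm to check that it survives the cleaning.

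If individual beats are too small to detect, calculate spectra in 10 second windows, track the cardiac peak, and exclude about 0.3 Hz either side of it and each harmonic. Apply the same exclusions across groups. A broad hump should still show between the gaps, whereas fixed notch filters would miss the drift and distort it.

Treat any recovered amplitudes cautiously, because changing the reference also makes them hard to compare with last month's. If no hump emerges, repeat the recording before concluding that it's absent. For that session, go back to the cheek, hold the mouse at 37°C and keep the ECG channel running.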